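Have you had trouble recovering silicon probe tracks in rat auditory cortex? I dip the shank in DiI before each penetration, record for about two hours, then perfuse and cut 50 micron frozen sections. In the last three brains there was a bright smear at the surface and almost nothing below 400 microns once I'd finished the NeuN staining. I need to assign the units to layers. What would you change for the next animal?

Most likely the detergent in your NeuN protocol is extracting the DiI, leaving only the heavy surface deposit.

- Switch to fixable CM-DiI, about 1 mg/ml in ethanol. Photograph sections in PBS straight after cutting, then register them to the stained images.
- Skip Triton and use DAPI for layers, or stain alternate sections for NeuN. Use an aqueous mountant and image promptly.
- Dye may also be wiping off on entry. Apply five to ten coats, drying between them, and insert through opened dura with pooled fluid wicked away.

Deep tracks that vanish after staining implicate detergent, while tracks missing beforehand suggest coating. As a backup, record noise bursts for current source density analysis, whose early sink marks roughly layers 3b/4.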